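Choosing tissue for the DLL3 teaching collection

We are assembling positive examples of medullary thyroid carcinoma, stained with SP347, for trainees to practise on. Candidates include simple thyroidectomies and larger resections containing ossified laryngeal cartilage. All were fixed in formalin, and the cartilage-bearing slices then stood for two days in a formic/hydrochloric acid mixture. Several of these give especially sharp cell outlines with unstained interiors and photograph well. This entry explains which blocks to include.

The sharp outlines come from slices that spent two days in strong acid. Such treatment can make negative cells stain at the membrane with SP347, so the most attractive slides may not show DLL3 at all.

1. Write the decalcifier and exposure time beside each candidate block. Blocks from one operation may have been treated differently, and prior fixation does not prevent the artefact.
2. Describe the cytoplasm and membrane separately. Real expression usually appears as cytoplasmic granules, sometimes with membrane staining alongside.
3. Exclude acid-treated blocks with outlines alone, and mark them "indeterminate, possible decalcification artefact". They cannot serve as negative examples either, because acid also weakens true staining.
4. Stain an undecalcified part of the same tumour to settle its status. Another section of the treated block carries the same damage.
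5. Build the collection from undecalcified positives, including weak and mixed patterns, which remain valid.

This precaution rests on sparse cell-line evidence. To check it locally, stain replicate pieces of known negative tumour with and without the two-day treatment.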